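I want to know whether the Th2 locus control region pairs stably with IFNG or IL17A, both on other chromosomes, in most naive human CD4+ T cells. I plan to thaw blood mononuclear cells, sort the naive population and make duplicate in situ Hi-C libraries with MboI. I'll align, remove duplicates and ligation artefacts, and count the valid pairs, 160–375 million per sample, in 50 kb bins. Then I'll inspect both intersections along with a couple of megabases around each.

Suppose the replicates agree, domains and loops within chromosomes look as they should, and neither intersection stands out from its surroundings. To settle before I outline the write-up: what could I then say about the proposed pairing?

The obvious reading is that neither gene pairs stably with the Th2 region in most cells. Shallow sampling could undo that, since background between chromosomes will average well below one pair per 50 kb intersection. However, what matters is the signal that stable pairing would produce. Each bin collects roughly 5,000–12,000 read ends, and loci held together in most cells should ligate somewhat like chromosomal neighbours. Even 1% of those ends would give roughly 50–120 pairs, conspicuous against nearly empty surroundings in both replicates. The depth is therefore sufficient. Rare or fleeting encounters remain possible, but the result argues against stable pairing with IFNG or IL17A in most naive cells.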